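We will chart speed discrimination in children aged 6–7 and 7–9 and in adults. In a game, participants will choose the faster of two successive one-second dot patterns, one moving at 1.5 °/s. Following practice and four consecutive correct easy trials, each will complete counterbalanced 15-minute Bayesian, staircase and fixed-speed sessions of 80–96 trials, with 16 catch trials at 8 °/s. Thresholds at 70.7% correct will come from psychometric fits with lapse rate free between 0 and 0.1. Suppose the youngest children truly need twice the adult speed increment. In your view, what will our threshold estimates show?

Your estimates should show the youngest children needing about twice the adult speed increment, with more scatter among the children than among the adults.

The natural question is whether inattention could produce such a gap by itself. On a rough calculation with a cumulative Gaussian, a child with adult sensitivity would have to guess on about 40% of trials to double the 70.7% threshold, even with no correction for lapses. That child would miss about one in five catch trials, which would be conspicuous, since 8 °/s against 1.5 °/s is a very easy comparison. Ordinary lapse rates of a few percent have a much smaller effect, and your fits allow for them, with the catch trials anchoring the upper asymptote. The practice criterion establishes that children understand the task, and counterbalancing spreads fatigue across methods.

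With 80–96 trials per session, individual thresholds will be somewhat noisy, and the three procedures may differ a little in precision. At group level, all three should recover the roughly twofold difference, and you can read it as a difference in speed discrimination.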